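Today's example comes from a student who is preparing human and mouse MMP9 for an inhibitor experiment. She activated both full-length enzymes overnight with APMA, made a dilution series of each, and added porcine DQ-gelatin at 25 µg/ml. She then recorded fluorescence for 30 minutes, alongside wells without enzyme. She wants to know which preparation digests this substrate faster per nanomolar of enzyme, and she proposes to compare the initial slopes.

These traces arise because the substrate carries so many dye molecules that they quench one another. Cleavage separates them, so the early rise in fluorescence follows the rate of digestion.

Could the species of the enzyme mislead us? It can when the substrate is human DQ-collagen IV. At 1 nM, human MMP9 gives a usable signal on that material, while active mouse MMP9 reportedly stays at the blank. The evidence is limited, but anyone seeing such a flat trace should try gelatin before calling the enzyme dead.

Now look at what our student put in her wells. It is porcine gelatin, which both enzymes cleave, so her plan is right as it stands.

She should select the dilutions where the initial rate is proportional to enzyme concentration and calculate (sample slope − blank slope) / enzyme concentration for each preparation. The larger value identifies the preparation that is more active on gelatin. She can then titrate her inhibitor on the same substrate, using enzyme concentrations that give signals well above the blank.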